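If worms respond alike to glucose and to its unmetabolised mirror image, a hasty reader concludes that the response is osmotic. But L-glucose can have activity of its own, producing a response that equally concentrated sorbitol does not. Subtract it, and you discard part of what you came to measure.

Something similar happens in bacterial promoter tests. For reasons that aren't settled, a reporter with no insert can read above a fragment's true background, hiding a weak promoter however closely the replicates agree. In neither case does repetition rescue a misplaced baseline.

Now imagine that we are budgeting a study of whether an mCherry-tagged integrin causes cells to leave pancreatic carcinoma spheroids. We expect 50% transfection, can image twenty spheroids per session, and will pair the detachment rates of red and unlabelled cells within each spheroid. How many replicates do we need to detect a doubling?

Before reaching for a power formula, ask whether the treatment can reach both halves of that pair. If it can, the gap between them no longer measures its effect. Our unlabelled cells could be active, like L-glucose, and sit above true background, like the empty reporter. More spheroids might just make us confident that an integrin which promotes escape prevents it. We don't know that this integrin affects neighbours, but with GFP-FAK in squamous carcinoma, most escapers appear to be reporter-negative.

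When negative cells carry the phenotype, an internal control can give the wrong sign, so the sample size must come from a different contrast. Run a pilot with separate mCherry-only spheroids, matched in size and transfection efficiency. For each independent transfection, calculate test minus control detachment for all cells, red cells and unlabelled cells. Use differences, since control detachment may be zero. The unlabelled contrast should reveal whether those cells have shifted. Then choose the number of transfections from the variability of these differences, with the all-cell effect as your primary outcome.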